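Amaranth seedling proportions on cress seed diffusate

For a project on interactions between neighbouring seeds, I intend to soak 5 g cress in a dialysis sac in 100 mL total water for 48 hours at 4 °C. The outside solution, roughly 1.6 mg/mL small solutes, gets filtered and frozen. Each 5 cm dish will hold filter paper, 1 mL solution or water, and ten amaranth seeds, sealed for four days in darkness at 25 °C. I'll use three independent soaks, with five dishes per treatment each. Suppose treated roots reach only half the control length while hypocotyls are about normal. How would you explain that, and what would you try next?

Dissolved material could shorten roots by opposing water uptake. At an assumed molecular mass of 100–300, however, 1.6 mg/mL is roughly 5–16 mM, giving an osmotic pressure of 0.01–0.04 MPa. Even pure KCl would give only about 0.1 MPa. Halving root growth generally takes several tenths of a megapascal, and the hypocotyls would probably suffer too. Sealing limits evaporation, and ten tiny seedlings take up only around a tenth of the liquid, so concentration in the dish cannot close that gap.

Oxygen depletion by microbes feeding on the diffusate also looks unlikely. A dish holds roughly 20 mL of air, or 170 µmol of oxygen. Completely oxidising 1.6 mg of sugar would use about 50 µmol, and the seedlings perhaps a few tens more, while roots on damp paper remain close to air.

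By comparison, a constituent making up just 1% of the solutes would be present at roughly 50–160 µM, ample for many growth inhibitors. Cold soaking and dialysis favour small substances leaking from the seeds over products of growing seedlings or microbes.

The likeliest explanation is therefore that cress seeds release one or more small, diffusible substances that preferentially inhibit amaranth root growth. Next, run a dilution series alongside a solution matched for pH and major ions, with sorbitol making up the measured osmolality. Then compare ashed and intact diffusate to separate mineral from organic activity, and follow the activity through solvent partitioning or ion exchange. Co-sowing at realistic spacing in soil would test whether the effect matters between neighbouring seeds.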